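How can something be broken and still pass its test? Arabidopsis mutants that move RNA poorly between cells can still bleach around veins making a silencing RNA, probably because it also travels in the sap and through less affected channels. The defect is real, but the leaf hardly shows it.

Similarly, a type I-F1 CRISPR system with a disabled DNA-destroying enzyme can still suppress M13 phage, since binding the target is enough. Each test accepts either of two contributions and cannot tell them apart.

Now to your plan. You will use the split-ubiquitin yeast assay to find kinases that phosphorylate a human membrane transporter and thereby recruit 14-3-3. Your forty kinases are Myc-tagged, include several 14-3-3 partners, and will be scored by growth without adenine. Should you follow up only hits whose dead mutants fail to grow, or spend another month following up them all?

The shortcut removes one contribution and asks only whether the result survives, which it will if another suffices. Like the CRISPR complex, your kinase might succeed merely by binding, here to transporter and prey at once. Such bridging probably masks catalysis in conventional two-hybrid tests. I can only suspect it in yours, but you could throw away a kinase that does both.

Spend the month. A hit whose dead mutant grows may still phosphorylate the transporter, so call it undetermined. Take every reproducible, prey-dependent hit into mammalian cells, comparing active kinase, equally expressed dead kinase and empty vector. Measure phosphorylation per unit of immunoprecipitated transporter, and capture by immobilized prey relative to input. Advance those whose active form lifts both above both controls.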